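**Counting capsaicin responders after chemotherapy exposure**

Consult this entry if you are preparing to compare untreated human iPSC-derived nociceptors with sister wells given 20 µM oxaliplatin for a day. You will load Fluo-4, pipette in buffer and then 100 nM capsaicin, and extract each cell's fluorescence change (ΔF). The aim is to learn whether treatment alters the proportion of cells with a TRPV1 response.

The usual rule sets the cutoff at the buffer mean plus three standard deviations (SD), but it treats everything that follows buffer as noise. After this exposure, some nociceptors give real calcium responses to buffer. If a tenth of the cells respond equally, the cutoff rises to the full height of their response, and any smaller capsaicin signal is missed.

**Cause.** The effect is established in one cell line and pipetting setup, where it outlasts a two-hour washout. Shear sensitivity, general hyperexcitability and spontaneous firing are all possible explanations.

**What to do.** Put an upper limit on the cutoff.

1. Before looking at treatment differences, choose one ceiling above untreated buffer noise and below clear capsaicin responses. One Fluo-4 setup uses 18 intensity units, but calibrate your own and hold acquisition settings fixed.
2. Calculate mean + 3 SD of buffer ΔF for each well. Plot treated and untreated values from the same plate.
3. Open the traces and images behind the largest buffer signals. If drift or movement explains the spread, retain the higher cutoff and repair the acquisition, since capping would admit false positives.
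4. Otherwise, count cells whose capsaicin ΔF exceeds the ceiling or the well's cutoff, whichever is lower.
5. Report the percentage of cells with buffer ΔF above the ceiling. They can inflate the capsaicin count, so rerun the comparison without them.
6. Recount uncapped and at several ceilings. Distrust any difference that needs one particular ceiling or the buffer responders.

Capping is a usable fix that requires only reanalysis, though how many true responders it restores is still an open question.

**Bench alternative.** Image in 3 µM tetrodotoxin, which eliminates the buffer responses while preserving TRPV1 responses. Do not assume that it preserves responses through other receptors.

**Decision.** If buffer is quiet or capping alters no counts, stay with the usual rule. If real transients lift the cutoff, report capped counts with the buffer responders listed separately.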